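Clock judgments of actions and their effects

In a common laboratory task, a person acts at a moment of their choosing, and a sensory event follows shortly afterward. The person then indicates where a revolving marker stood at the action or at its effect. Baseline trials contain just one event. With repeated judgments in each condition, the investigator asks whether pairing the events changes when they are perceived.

A quick comparison of averages can credit perception with a shift caused by occasional answers about the wrong event. Each baseline-corrected mean moves inward by about the frequency of those answers times the delay. One slip in twenty at 200 ms yields around 10 ms per event, which can be statistically reliable.

The distribution of single trials helps to separate the explanations. Set the action at time zero and keep reports lying near either event. From one person's baseline means and variances, construct normal densities fA for the action and fO for the effect, including its delay. Fit action judgments with (1 − p)fA + p·fO, exchanging the densities for effect judgments and sharing p. Compare AIC with the null, where p is zero, and with causal-inference models, where the signals attract according to how probably they are causally related. Repeat for everyone before interpreting the group.

If only means survive, conclude that reports shifted and divide each shift by the delay. When both ratios are a few percent, state that occasional false reports could account for them.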